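A gut physiologist would naturally assume that a drug which leaves nerve firing unchanged during colon inflation is inactive. Yet substance P blockers do nothing detectable during brief inflation and reduce firing during prolonged, high-pressure inflation. The short stimulus probably releases too little of this peptide to matter.

A microbiologist can be similarly misled. An inhibitor of fatty acid desaturation can fail against the fungus Cryptococcus in room air but work in 5% carbon dioxide, as found in tissue, perhaps because the membrane changes. In each case, "no effect" belongs to the test conditions as much as to the drug.

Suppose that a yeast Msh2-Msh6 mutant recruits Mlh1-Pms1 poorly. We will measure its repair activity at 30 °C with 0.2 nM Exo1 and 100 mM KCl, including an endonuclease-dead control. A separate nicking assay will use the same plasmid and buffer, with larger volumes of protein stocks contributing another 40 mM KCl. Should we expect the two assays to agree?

These assays judge one impairment under unequal demands, and the easier test is liable to miss it.

- The mutation corresponds to either drug.
- Repair at 100 mM corresponds to brief inflation or room air.
- Nicking at 140 mM corresponds to sustained inflation or carbon dioxide.

Do not be surprised by normal repair alongside poor nicking. That could suggest, falsely, that the mutant repairs without incision.

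An activation defect that is severe at 140 mM KCl can be wholly concealed at 100 mM, where repair still needs active Mlh1-Pms1. Lower salt may stabilise weakened interactions, but the evidence comes from one mutant, so yours could differ.

Run both assays at both total concentrations, always beside wild type. If salt explains the disagreement, raising it should impair mutant repair, and lowering it should restore nicking. Check for both reversals before calling the mutant proficient or proposing another pathway.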